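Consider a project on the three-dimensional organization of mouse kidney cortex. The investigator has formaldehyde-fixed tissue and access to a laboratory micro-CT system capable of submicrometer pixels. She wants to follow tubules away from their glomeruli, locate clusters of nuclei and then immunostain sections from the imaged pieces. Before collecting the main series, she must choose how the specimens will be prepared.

Begin with a carefully optimized paraffin scan, and hold some fixed tissue in reserve. Unstained kidney in wax can show nuclei, but a hurried scan of a bulky block may miss them. Cut a narrow core, scan for hours to days, correct for drift and apply phase retrieval. Then section and stain the core and look for the same structures in both images. This local check matters because results are not consistent from one laboratory to another.

When contrast remains inadequate, try freeze-drying. In fixed, unstained human liver, it reveals sinusoids and some nuclei that unoptimized paraffin scans miss, while leaving good histology and specific immunostaining. The comparison is qualitative, and it is unsettled whether the best paraffin technique would do as well. Kidney, and each intended antibody, must be validated on spare material.

Measure an adjacent fixed piece about 3 mm across. Immerse it for 24 hours in 9.5 mL of 4% formaldehyde mixed with 0.5 mL of glacial acetic acid. After washing, give it 30 minutes in each of 50, 60, 70, 80, 90, 96 and 100% ethanol. Snap-freeze it in liquid nitrogen, then lyophilize for 24 hours. Image the dry piece with pixels near 3.3 µm for overall organization or 0.7 µm for cells. Measure it again, rehydrate it and embed it in paraffin for sectioning.

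The main cost is shrinkage. Liver ends up at around two-thirds of its length, or 30% of its volume. Those values come from too few pieces to serve as correction factors, particularly in another organ, so any statement about absolute tubule size needs the specimen's own before-and-after measurements.

Choose paraffin when the pilot shows the tubules and nuclei required. Move to freeze-drying only when the pilot fails and the dried piece gives clearer detail, manageable shrinkage and reliable antibody staining.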